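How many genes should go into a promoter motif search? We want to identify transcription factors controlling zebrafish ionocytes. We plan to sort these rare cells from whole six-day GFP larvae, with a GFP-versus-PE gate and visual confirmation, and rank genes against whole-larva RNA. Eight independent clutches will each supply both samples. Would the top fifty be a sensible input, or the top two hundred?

Clutch variation is the obvious concern, and your paired design already handles it. Either cutoff, though, assumes that everything selected by one marker is one cell type, across tissues where that may never have been examined. When other populations share a marker, their biology is reported as the target's. In sex-reversing mouse gonads, for example, the usual stain combination for granulosa cells also picks out a distinct population and exaggerates their number.

Here the extra population could be digestive cells, admitted perhaps by their own fluorescence or by low reporter activity. Your gate and visual check don't exclude them. A small share of pancreatic RNA can push its highly expressed, organ-specific enzymes above both ionocyte markers and stress genes. Because those enzymes are regulated together, you could get a convincing motif for the wrong organ, while the genes you need fall below the cutoff.

Choose the input by where genes are expressed. Assign the leaders to tissues, and set aside any block containing trypsin, elastase and chymotrypsinogen. Flag other genes that rise and fall with it across your eight clutches. Then locate established, ionocyte-restricted markers and let their ranks, which may be in the hundreds, set the depth. Check a spread of the remaining candidates by in situ hybridization in intact larvae before running the motif search.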